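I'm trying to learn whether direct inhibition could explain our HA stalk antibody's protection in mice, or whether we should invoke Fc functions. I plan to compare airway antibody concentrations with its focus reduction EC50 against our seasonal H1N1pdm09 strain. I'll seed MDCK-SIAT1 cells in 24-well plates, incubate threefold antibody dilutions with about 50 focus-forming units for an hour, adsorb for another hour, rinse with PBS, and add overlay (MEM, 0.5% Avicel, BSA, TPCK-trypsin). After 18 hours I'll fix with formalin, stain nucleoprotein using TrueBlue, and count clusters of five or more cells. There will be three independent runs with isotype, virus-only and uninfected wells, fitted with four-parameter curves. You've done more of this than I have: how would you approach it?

The result that could most easily mislead us is an EC50 well above the airway concentration, because we would then credit Fc functions. So let's ask whether the assay could make a directly protective antibody look weak.

Trypsin could damage the antibody, but IgG is fairly resistant at culture concentrations, and entry is largely under way before the overlay goes on. Foci could merge, but about 50 per well under Avicel for 18 hours should be countable, and the virus-only wells would show any trouble. MDCK-SIAT1 cells are a reasonable host for this strain.

Now let's follow the antibody. It meets the inoculum, then we rinse it away and add an overlay containing none. Antibody already bound can travel into the endosome and block fusion, so we do measure entry inhibition. But stalk antibodies can also hinder cleavage of new HA0 and impair virus release, partly by obstructing neighbouring neuraminidase. Those actions need no immune effectors, but they do need antibody present while progeny virus is being made. In the mouse it is there throughout, whereas in our wells any virus that gets in spreads freely. The isotype and virus-only wells would look perfect either way.

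The readout matters too. If antibody slows spread, a focus might shrink from forty cells to six and still count as one, so counts alone could hide substantial inhibition.

I would make two changes. First, we keep antibody in the overlay at each well's matching concentration, including the isotype, with the original washout version alongside. Second, we measure stained area as well as focus number, and compare airway levels with the continuous-exposure curve. I'm confident that washout misses these later actions, though less sure how much they contribute for this antibody. Airway levels well above that EC50 would make direct inhibition plausible, while levels well below would suggest Fc involvement without proving it.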